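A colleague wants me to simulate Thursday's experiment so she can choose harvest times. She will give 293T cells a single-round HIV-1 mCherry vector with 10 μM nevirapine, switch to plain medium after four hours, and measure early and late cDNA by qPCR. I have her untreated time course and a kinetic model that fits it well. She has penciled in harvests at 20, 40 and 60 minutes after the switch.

First I must make recovery something she measures, with harvests at the switch, hourly afterward and on Friday. Her three samples could all land on a flat line. I will draw a slow rise at most, with late products lagging furthest.

Simply setting the drug to zero in my model would promise too much. Particle decay at roughly 0.3 per hour would leave about a third after four hours, but even that correction can overpredict recovery. The reason is unknown and the evidence is slim, so I cannot supply a trustworthy lag beforehand.

She needs untreated and continuous-drug wells beside the pulsed ones, all with matching medium changes. I will scale them to one untreated reference and compare her recovery slope with the untreated initial rise. Extra washes, a lower dose and a second pulse length will help probe any deficit.

Afterward I will inspect residuals following the switch separately. If the model overshoots, I will try a lag or a nonrestarting fraction, reserving the second pulse length to test it.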